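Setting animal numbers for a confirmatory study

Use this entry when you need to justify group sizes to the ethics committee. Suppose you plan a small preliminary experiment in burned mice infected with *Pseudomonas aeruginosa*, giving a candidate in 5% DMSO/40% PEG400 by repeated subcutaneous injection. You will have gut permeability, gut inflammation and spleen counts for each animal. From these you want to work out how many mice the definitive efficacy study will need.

The usual approach puts the difference between treated and untreated mice into a power calculation. That difference includes the vehicle's benefit, so the resulting study can be far too small. Repeated injections of this vehicle lower all three readouts, with permeability falling by about half. This is known for one strain in male burned mice given seven 100 µL injections within 19 hours, so check it under other conditions.

1. **Estimate the drug effect against matched vehicle.** This step matters most. Give controls the same volume, site and schedule, even if you inject away from the wound, so that only the drug differs. An extra untreated group reveals the vehicle's contribution but doesn't remove it.

2. **Pilot before changing vehicles.** Measure the primary endpoint in infected, drug-free mice given vehicle, identically dosed saline or no injections. Use enough to detect a meaningful shift. The benefit could come from solvents or fluid, and broth tests cannot settle which.

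3. **Choose from the pilot.** Keep the vehicle if differences are clearly small beside the expected drug effect. If saline helps equally, fluid is the likely cause, so keep it and match volumes. If vehicle beats saline, the solvents contribute by some unidentified means.

4. **Replace it if that contribution matters.** First try aqueous sulfobutylether-β-cyclodextrin or 2-hydroxypropyl-β-cyclodextrin at 10–20% w/v. Confirm solubility and repeat the pilot, since neither is proven inert here. If nothing passes, use the lowest practical DMSO/PEG400 exposure. No switch is needed if the drug already clearly beats matched vehicle, or if you are testing the whole formulation against equal-volume saline.

5. **Calculate numbers for the final vehicle.** For 80% power at two-sided 5% significance, use roughly 16 × (SD/difference)² mice per group. Halving the difference at the same SD quadruples the number, so request animals on the basis of the drug's advantage over vehicle.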